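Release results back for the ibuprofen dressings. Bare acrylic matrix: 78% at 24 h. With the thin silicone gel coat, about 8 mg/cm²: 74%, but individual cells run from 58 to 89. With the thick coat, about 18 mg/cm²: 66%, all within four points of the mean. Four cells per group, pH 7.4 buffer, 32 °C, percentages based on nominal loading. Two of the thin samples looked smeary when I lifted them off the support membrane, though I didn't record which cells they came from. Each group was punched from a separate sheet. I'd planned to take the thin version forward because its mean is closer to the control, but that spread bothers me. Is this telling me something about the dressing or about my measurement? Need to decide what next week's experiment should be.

My best bet is the dressing, specifically an uneven or undercured thin coat. The tight thick-coat results suggest the method is sound. I wouldn't choose the thin version yet, since four scattered cells from one sheet can't establish that it releases more than the thick one.

There are three causes worth testing, in this order:

1. The coat may vary in thickness or cure. At roughly 80 µm, thin spots matter, and inhibition by residual solvent, drug or acrylic affects more of the layer, which would explain the smearing. Treat about 10 mg/cm² as borderline, though the limit depends on your materials and cure. Inspect cross sections, then rub spare pieces and compare them with the same coat cured on foil. Uneven thickness calls for a level bed and a checked coating gap. Smearing only on acrylic calls for more thorough matrix drying, to under 1% residual solvent, and a thicker coat. Cure the gel directly on the acrylic, because separately cured, laminated gel can bond poorly and stay on the skin at removal.

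2. Drug loading may vary across that sheet. A result of 89% exceeds the bare mean, so some punches may contain more than nominal. Weigh and extract six punches from across the sheet. If content varies, fix the acrylic mixing or casting.

3. Membrane contact may have differed. Bubbles or wrinkles could explain the low cells, though not the high one. If you kept the used dressings, extract them. Similar totals for released plus remaining drug point to coating or contact, while differing totals point to loading.

Do those checks first. Next week, split one thoroughly dried acrylic sheet into a bare group and groups directly coated at about 8, 15 and 18 mg/cm², and run six cells each, spreading groups across runs if necessary. Record each punch's position, weight, cell and appearance, sample at 1, 2, 4, 8 and 24 hours, and express release against total recovered drug. Press and peel spares to check for silicone transfer.

If the thin group is now tight and peels cleanly, the original sheet was probably faulty or underdried, so confirm on two more. If it still scatters or smears, take the middle coat forward if it is tight and clean, or otherwise the thick one, provided release meets your target.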